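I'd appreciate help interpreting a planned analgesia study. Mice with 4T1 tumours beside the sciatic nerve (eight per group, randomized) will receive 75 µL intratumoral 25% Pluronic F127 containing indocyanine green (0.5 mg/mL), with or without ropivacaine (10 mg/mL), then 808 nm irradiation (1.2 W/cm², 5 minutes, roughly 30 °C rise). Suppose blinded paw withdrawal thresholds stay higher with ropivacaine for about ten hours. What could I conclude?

A 30 °C rise takes your temperature-sensitive depot to roughly 60–65 °C, which raises the question of whether it dumps its ropivacaine. However, F127 gels on warming, and at 25% it should remain gelled at about that temperature. Diffusion will speed up, but only for minutes, and a large burst would tend to shorten the effect. Your ten hours already includes any such loss, and both groups receive the same gel and heating.

You could conclude that adding ropivacaine reduces mechanical sensitivity, as measured by paw withdrawal, for about ten hours after photothermal treatment. That duration is consistent with sustained release, since plain ropivacaine usually wears off within a few hours in mice.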